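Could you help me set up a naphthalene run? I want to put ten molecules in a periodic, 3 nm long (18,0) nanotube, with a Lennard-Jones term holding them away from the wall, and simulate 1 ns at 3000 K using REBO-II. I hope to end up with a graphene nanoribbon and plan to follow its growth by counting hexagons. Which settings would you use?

New hexagons appear as molecules shed hydrogen and join, but standard REBO-II leaves too much hydrogen bound for complete fusion in a nanosecond. Change just the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹, which brings an isolated bond down to about 3.8 eV. The useful range is narrow, and a little more weakening can produce clumps or cages. Your count would reward a cage too, so also measure the guest atoms' mean distance from their best-fit plane. Subtract 0.01 if the carbon bunches or curls, and add 0.01 if hydrogen-rich pieces remain.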